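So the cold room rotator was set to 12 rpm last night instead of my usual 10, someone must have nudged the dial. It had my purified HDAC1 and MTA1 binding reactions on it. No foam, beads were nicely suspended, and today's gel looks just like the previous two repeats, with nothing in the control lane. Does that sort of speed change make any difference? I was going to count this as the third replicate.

No, going from 10 to 12 rpm makes no meaningful difference. The rotator only needs to keep the beads suspended without foaming, which it did. Note the speed in your notebook and count it as your third replicate.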